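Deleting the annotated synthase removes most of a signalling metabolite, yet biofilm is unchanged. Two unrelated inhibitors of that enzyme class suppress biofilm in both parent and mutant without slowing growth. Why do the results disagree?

Most likely the inhibitors suppress biofilm through something other than that synthase, since they still work without it. The deletion tests one gene, whereas the compounds may inhibit a whole enzyme family.

1. A second synthase may control biofilm while making little of the total metabolite. The residual metabolite could be sufficient, or act locally, as c-di-GMP can. Two unrelated inhibitors agreeing makes this my first choice, though in many systems biofilm does track the total level, so it needs checking. Search by protein similarity for paralogues, include other families making the same product, and delete or knock them down in both backgrounds.
2. Both compounds may act outside the pathway. Normal growth does not exclude effects on motility, adhesins or the surface. Test inactive analogues, and add 0.01% Triton X-100, with its own control, if you suspect compound aggregation and the biofilm tolerates it.
3. The mutant may have adapted to low signal. This would explain its normal biofilm, though not its drug sensitivity, so check an independent deletion if the first two fail.

The quickest first test is to treat parent and mutant with a dose series and measure biofilm and metabolite in the same cultures, preferably by LC-MS. If the residual metabolite falls in step with biofilm, pursue the second synthase. Rescue by added metabolite, if it enters cells, or by an inhibitor-insensitive synthase would strengthen that considerably.

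Unchanged metabolite does not exclude a minor synthase, so test each paralogue mutant even if its level is normal. The relevant one should resemble the treated parent and respond no further to inhibitor, while staying above assay background. Confirm by complementation. If no single or combined mutant fits, favour another target, and enrich and sequence mutants that still attach under treatment.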